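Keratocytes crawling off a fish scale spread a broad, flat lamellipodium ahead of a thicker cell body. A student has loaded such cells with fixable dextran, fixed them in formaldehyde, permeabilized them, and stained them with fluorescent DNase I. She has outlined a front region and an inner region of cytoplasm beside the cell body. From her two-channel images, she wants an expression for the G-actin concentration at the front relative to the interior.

The natural first move is to divide DNase I by dextran. To see what that leaves behind, write the stain as D = M + B, where M comes from soluble monomer and B from filament pointed ends and mitochondria, which also bind the probe. With dextran signal V, the ratio is R = M/V + B/V. Only the first term tracks monomer concentration, and the second varies across the cell.

We therefore need B in each region. Competing with G-actin cannot distinguish ends from monomers, but letting monomer escape before fixation leaves B alone.

1. Set up fixed-first and extracted-first sister groups of about a dozen cells, in several cultures.
2. Extract the latter alive for 3–5 minutes with 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin, and 10 µM taxol, osmotically matched with salts and sucrose. Wash once and fix.
3. Stain both with 5 µg/mL DNase I, image identically, and subtract background. Exclude nuclei, where the probe binds DNA.
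4. Estimate B/D regionally as f = mean extracted D/mean fixed-first D. Extraction removes dextran, so V plays no part.
5. In fixed-first cells, mask negligible V and find E = R(front)/R(inner), which cancels loading.
6. Since M/V = R(1 − f), soluble enrichment is E × (1 − f(front))/(1 − f(inner)). Bootstrap both groups for its interval.

Thus a larger inner f hides enrichment, while a larger front f can create it. Growth cones appear to fall in the first case, owing to central mitochondria, but that evidence is slim and keratocytes need their own measurement.

Report E and f too, because step 6 is unvalidated and presumes complete monomer removal with B preserved. Confirm that permeabilizing a fixed cell lowers dextran evenly, and test turnover dependence with 500 nM jasplakinolide for six minutes, which should flatten such a gradient. The result is relative and does not show how much monomer can polymerize.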